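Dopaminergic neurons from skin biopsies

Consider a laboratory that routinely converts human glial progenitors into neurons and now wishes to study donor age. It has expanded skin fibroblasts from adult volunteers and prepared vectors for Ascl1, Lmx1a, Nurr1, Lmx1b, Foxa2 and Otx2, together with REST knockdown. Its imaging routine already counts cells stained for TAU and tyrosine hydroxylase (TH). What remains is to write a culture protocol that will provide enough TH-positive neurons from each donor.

The starting cell determines the medium. Glial progenitors convert well in B27/Neurobasal containing only trophic support and doxycycline to induce the factors. Their TH efficiency is some ten times that obtained in NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. Carrying the simpler recipe over to skin cells is tempting, but fibroblasts make far fewer neurons without the cocktail, and withdrawing CHIR99021 alone reduces their TH efficiency. Glia may need less help because they are developmentally nearer to neurons, although this idea is untested.

For the biopsies, mix DMEM/F12 and Neurobasal 1:1, then add N2, CHIR99021, SB431542, LDN193189 and Noggin. Omit valproate, and retain trophic support and transgene induction. Expect about double the TH efficiency of the full NDiff227 recipe.

These recommendations have a narrow evidence base. Verify them in independent batches by testing each base with and without CHIR99021 and the other additives, counting TH-positive cells per well and relative to TAU-positive neurons. Assay function separately, since fibroblast-derived neurons can express TH without releasing detectable dopamine.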